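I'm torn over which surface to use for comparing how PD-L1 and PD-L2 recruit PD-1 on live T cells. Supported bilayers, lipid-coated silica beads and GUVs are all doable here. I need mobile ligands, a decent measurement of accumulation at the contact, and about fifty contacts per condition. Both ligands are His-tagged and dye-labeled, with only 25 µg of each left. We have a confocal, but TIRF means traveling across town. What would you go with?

I'd use supported bilayers on your confocal. The contacts lie in one plane, so you can collect fifty in a few fields, and ligand accumulation is easy to measure without TIRF because the washed bilayer has almost no fluorescence above it.

1. Make bilayers from DOPC with 2% nickel-NTA lipid on freshly cleaned glass-bottom wells, keep them submerged, and block with BSA.
2. Titrate each ligand at about 1 to 20 nM for 30 to 60 minutes, then wash, wait 20 minutes and wash again. A 100 µl well at 10 nM takes only 30 to 50 ng, so you have plenty. Freeze small aliquots.
3. Match surface densities, starting around 100 to 200 molecules per µm². Correct for dye brightness and labeling ratio, since equal coating concentrations may not give equal densities. Confirm mobility by photobleaching.
4. Include constant amounts of ICAM-1 and a TCR ligand so cells spread comparably. Check that your cells express PD-1, as resting T cells have little.
5. Image at 37 °C in serum-free buffer at a fixed time after landing, such as 5 to 10 minutes. Outline contacts by reflection imaging, and divide background-subtracted ligand intensity inside by that of nearby free bilayer.
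6. Run both ligands side by side on three separate days, with a PD-1 blocking control, and treat days as your replicates.

Ligand enrichment reports PD-1 engagement indirectly. If you also image tagged PD-1, the confocal will pick up some intracellular signal, and TIRF becomes worth the trip if you need to resolve dim receptor microclusters. Include a low ligand density too, since saturation could hide the effect of PD-L2's higher affinity.

Lipid-coated beads are the best fallback if your bilayers are unreliable, and they let you check density by flow cytometry, though contacts need z-stacks. I'd choose GUVs only if membrane deformability matters, because their variable coating and drift make fifty good contacts slow work. PD-L1 can also gather where two GUVs touch, without any PD-1, so if you use them, check each ligand alone first and exclude those patches from your free-membrane reference.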